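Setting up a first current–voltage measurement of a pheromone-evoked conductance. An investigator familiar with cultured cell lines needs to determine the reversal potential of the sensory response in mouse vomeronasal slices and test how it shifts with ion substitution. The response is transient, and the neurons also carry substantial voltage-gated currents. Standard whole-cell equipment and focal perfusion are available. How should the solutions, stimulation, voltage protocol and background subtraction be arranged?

I'd apply brief voltage ramps before and during the response, subtract the prestimulus ramps, and read the reversal potential from the difference current.

- For the internal, start with (in mM) 140 CsCl, 10 HEPES, 0.5 EGTA, 2 MgATP and 0.3 NaGTP, at pH 7.2. Caesium suppresses potassium currents, while light buffering preserves the calcium-activated chloride component.
- Use oxygenated saline containing (in mM) 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, at pH 7.4, plus 1 µM TTX. Avoid cadmium and lanthanum initially, since they may affect transduction.
- Choose a stimulus whose current will survive subtraction. Dilute urine often gives only a few picoamps, so if apical V1R neurons will do, try 10 nM 17β-estradiol 3,17-disulfate (E1050), which can give around 500 pA at −70 mV. That size isn't widely established, so confirm it with your own mice and internal.
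- Puff onto the dendritic knobs for about 5 seconds, at least a minute apart. Any one ligand activates few neurons, so expect to screen many cells, or find responders with calcium imaging.
- Hold at −70 mV. Every 500 ms, step to +60 mV for 50 ms to inactivate sodium and T-type currents, then ramp to −80 mV over 100 ms. Check that this alone leaves the background stable, since calcium entry can activate chloride channels.
- Average three to five prestimulus ramps and subtract them from those near the response peak. Skip P/N subtraction, confirm recovery afterwards, and run a vehicle control.

Replace sodium with NMDG to test the cation component, and most chloride with methanesulfonate to test the anion component. Run control, substitution and wash, collecting fresh background ramps each time and matching the puff solution to the bath. Use a 3 M KCl agar bridge and correct for junction potentials.

Expect reversal near 0 mV initially, because both TRPC2 and chloride currents reverse there in these solutions. A mixed response will shift less than the Nernst prediction, so isolate the cation component with 10 mM internal BAPTA if needed.

If subtraction is unreliable, hold at several fixed potentials and stimulate once the background settles, repeating one voltage to track rundown.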